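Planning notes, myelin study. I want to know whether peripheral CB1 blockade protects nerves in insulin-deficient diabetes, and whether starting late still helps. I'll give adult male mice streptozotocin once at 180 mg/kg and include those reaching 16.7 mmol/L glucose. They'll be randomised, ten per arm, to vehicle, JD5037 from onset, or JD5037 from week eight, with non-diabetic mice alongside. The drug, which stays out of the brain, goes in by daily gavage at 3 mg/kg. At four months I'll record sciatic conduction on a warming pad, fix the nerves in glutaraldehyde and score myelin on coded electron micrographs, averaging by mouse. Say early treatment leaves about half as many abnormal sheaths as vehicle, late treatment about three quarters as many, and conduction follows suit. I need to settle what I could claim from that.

Between injection and final score, the likeliest loss is whole mice. Four months after 180 mg/kg streptozotocin without insulin, deaths could be substantial. One or two per arm are unlikely to create a twofold difference, but heavy, unequal losses could, so agree on welfare support and report every loss.

Sheaths can also leave the count, because a fully degenerated fibre no longer scores as abnormal. Sciatic fibre loss is usually modest at this stage, and better conduction argues against both that explanation and fixation artefact. Osmium postfixation will keep the myelin lipid from washing out.

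The drug also reaches liver, fat, gut and surviving islets, so it could help through metabolism. Large glucose improvements are unlikely after this much beta-cell destruction, but track glucose and weight.

With comparable survival and intervals excluding no effect, you could claim that JD5037 lessens myelin abnormalities and conduction slowing in these mice, and still helps when started at week eight. The late effect will be harder to resolve with ten mice. You could not claim action within the nerve, repair, or declining responsiveness with time. If damage accumulates steadily, halving its rate throughout leaves one half, and halving it for the second half leaves three quarters, matching your results. Showing reversal would require a cohort examined at week eight.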